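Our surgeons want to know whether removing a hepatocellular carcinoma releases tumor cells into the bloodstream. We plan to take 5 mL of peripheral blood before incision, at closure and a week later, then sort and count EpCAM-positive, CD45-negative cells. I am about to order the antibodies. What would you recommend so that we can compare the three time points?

Add CD3, CD14, CD16, CD19, CD20 and CD56 to your order, all in one color, and let that lineage stain identify leukocytes. Tumor cells bearing CD45 are seen by imaging in the blood of liver cancer patients. Your gate would discard them, and you cannot assume that it would discard the same fraction at each draw.

Stain Fc-blocked, undepleted mononuclear cells. Sort live, EpCAM-positive events into lineage-negative and lineage-positive tubes, reading CD45 separately just to describe them. The first tube recovers only a portion of the overlooked cells, and how large a portion is unknown. The second is worth saving because CD3, CD14 or CD16 occurs on tumor cells in certain other cancers.

Surgery changes leukocyte numbers, so misidentified white cells could mimic shedding. Image both tubes, reject doublets and leukocytes, and establish background with 5 mL samples from healthy donors. If feasible, verify candidates by comparing their copy-number profiles with the patient's white cells.

Use this panel at all three draws and report the change in each subset.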